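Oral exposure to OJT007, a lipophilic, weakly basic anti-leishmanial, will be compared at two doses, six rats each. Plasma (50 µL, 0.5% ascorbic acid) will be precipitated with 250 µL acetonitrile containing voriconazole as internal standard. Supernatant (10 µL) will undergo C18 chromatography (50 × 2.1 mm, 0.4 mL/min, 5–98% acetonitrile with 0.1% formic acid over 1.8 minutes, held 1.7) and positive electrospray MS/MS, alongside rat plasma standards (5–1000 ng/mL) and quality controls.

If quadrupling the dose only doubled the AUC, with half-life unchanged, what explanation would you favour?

I would favour absorption limited by solubility or dissolution, with bioavailability roughly halved at the higher dose. A lipophilic weak base can dissolve in stomach acid but precipitate at intestinal pH, leaving more of a large dose unabsorbed. The unchanged half-life argues against faster elimination, and saturated metabolism would raise AUC more than proportionally.

Could ion suppression by residual plasma components explain the shortfall? It would have to halve the response selectively in the high-dose samples. Both groups and the standards share the same matrix and preparation, so suppression should largely calibrate out, with the quality controls checking accuracy across the range. Incomplete absorption remains the best explanation.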